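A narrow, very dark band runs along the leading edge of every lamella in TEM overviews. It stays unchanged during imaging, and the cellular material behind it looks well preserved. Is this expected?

Yes, this is expected. The band is almost certainly what remains of the protective organometallic platinum layer applied with the gas injection system before milling, along with any sputtered coating. Platinum scatters electrons much more strongly than ice or cellular material, so it looks nearly black. It sits at the leading edge because that surface faced the ion beam, and milling leaves a thin cross section of the coat there.

A surviving band is what you want, since it shows that the protection lasted through final polishing. Its width commonly ranges from a few hundred nanometres to a micrometre or two, depending on deposition, milling angle and erosion. A narrow one is fine as long as it is continuous. With a stable band and well preserved material behind it, you have no reason to change your preparation.

When setting up tilt series, keep the band out of the recorded field, as such a dense feature can dominate alignment and cast streaks through the reconstruction. A margin of about 0.5 to 1 µm is a reasonable start, with a check at the extreme tilts for nearby targets. Place the focus and tracking areas on cellular material along the tilt axis, also clear of the platinum. If a valuable target lies right beside the band, collect it anyway and exclude the platinum from the patches used for alignment. The band is also a handy check on loading, because it should run roughly parallel to the tilt axis.

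You would only need to revisit the coating if future lamellae show gaps in the band, with heavy curtaining or erosion behind them. That usually calls for a slightly longer deposition or gentler polishing. For now, save an overview with your deposition settings as a reference and go ahead with collection.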